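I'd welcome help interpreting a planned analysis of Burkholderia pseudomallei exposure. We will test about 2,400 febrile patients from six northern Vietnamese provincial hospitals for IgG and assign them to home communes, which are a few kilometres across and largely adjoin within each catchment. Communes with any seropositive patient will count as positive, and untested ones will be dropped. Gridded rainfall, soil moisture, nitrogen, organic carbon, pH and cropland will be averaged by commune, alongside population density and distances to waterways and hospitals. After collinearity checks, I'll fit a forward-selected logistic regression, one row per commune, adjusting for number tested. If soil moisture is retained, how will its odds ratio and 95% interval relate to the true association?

Let's follow what each step does besides its job. Collapsing patients to "any positive" makes heavily sampled communes look exposed. We adjust for number tested, which should handle much of that if we model its curved relationship properly.

Next, we average grids by commune and give each a row, which silently declares them independent. But communes a few kilometres across share soils, floodwater and hospitals, and may share grid cells. This would be harmless if our covariates explained all the shared risk. With a patchy soil organism and coarse predictors, that is unlikely. Smooth moisture values combined with correlated residuals give us less information than the row count suggests. If the effective sample were halved, our interval should be roughly 40% wider. Collinearity checks won't detect this.

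Finally, forward selection keeps moisture when its estimate happens to be large, then reports it as though we had chosen it beforehand.

So we should expect an interval that is too narrow, covering the truth less than 95% of the time, and an odds ratio probably exaggerated away from one. We should prespecify predictors, model positives out of those tested with spatial and hospital effects, and check residual autocorrelation. The association may not survive.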